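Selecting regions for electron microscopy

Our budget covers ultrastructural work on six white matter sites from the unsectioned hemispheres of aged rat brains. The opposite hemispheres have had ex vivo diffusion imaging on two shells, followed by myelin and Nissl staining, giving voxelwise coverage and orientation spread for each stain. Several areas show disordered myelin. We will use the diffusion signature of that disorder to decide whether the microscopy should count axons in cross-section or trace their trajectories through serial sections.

Base the choice on a regression that includes coverage and spread from both stains at once. Disordered areas are often sparsely myelinated, and spread used alone would inherit their altered spherical mean. That small shift is the main thing distinguishing fewer axons from less aligned ones, so it could wrongly commit our budget to counting.

The responses will be per-shell l=0 and l=2 invariants, with centred predictors and an intercept supplying the baseline. Myelin spread's coefficients, multiplied by its 0.1th to 99.9th percentile interval, define Δy, and a voxel bootstrap supplies C. Around 20,000 simulated tissues will provide the derivative mean μ and covariance Σ for each parameter or fraction exchange. Candidate probabilities follow from Δy ~ N(aμ, a²Σ + C), after integrating out signed magnitude a and normalising.

We will commission tracing if dispersion wins with flat mean terms, and counting if axon replacement survives adjustment. Either decision requires an acceptable chi-squared match. Because the approach has scant validation and cannot adjust for unstained axons, we will also report unadjusted rankings and treat the attribution as provisional.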